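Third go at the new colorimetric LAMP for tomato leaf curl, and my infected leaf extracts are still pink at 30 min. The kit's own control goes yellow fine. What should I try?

Try diluting the extracts 1:10 and 1:100 in nuclease-free water, adding 1–2 µL per 25 µL reaction. Extract interference is my best bet, though the kit control probably uses its own primers and so doesn't test yours.

In the same run, test purified DNA from a PCR-positive plant, the kit control spiked with your usual amount of extract, and a water blank. Incubate at 65°C and read at 30 and 45 minutes, trusting late yellows only if the blank stays pink.

1. If the spiked control stays pink, the extract is inhibiting amplification or blocking the pH change. Tris and alkaline extraction buffers are common culprits. Dilute, or use a column or CTAB preparation with the DNA finally in water.
2. If the spiked control works but purified positive DNA fails, suspect the primers. Remake the mix at final concentrations of 1.6 µM FIP/BIP, 0.2 µM F3/B3 and 0.4 µM loops, and try 60–65°C. Check them against your local virus sequence too, since several begomoviruses cause leaf curl and mismatches may require a new set.
3. If both work but the extracts stay pink, there may be too little virus, or your primers may amplify too weakly in extract to change the colour. Run the pink reactions on a gel, away from your setup area. A ladder absent from the blank means they amplified, so incubate longer or clean up the extracts. Otherwise, re-extract young, newly curling leaves and confirm infection by general begomovirus PCR.

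If crude extracts are essential and dilution loses the signal, switch to a buffered fluorescent LAMP mix.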